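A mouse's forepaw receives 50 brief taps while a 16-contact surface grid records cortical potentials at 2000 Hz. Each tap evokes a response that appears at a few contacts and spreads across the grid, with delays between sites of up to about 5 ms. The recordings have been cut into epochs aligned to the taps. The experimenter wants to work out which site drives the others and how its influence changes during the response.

Fit a General Linear Kalman Filter to each epoch separately, then average the connectivity. The reason follows from propagation. Each site receives delayed input, so x(t) = Σ_r A_r(t)x(t−r) + noise, where x holds the voltages and A_r the lag-r weights. Spanning 5 ms takes ten lags, hence 16 × 16 × 10 drifting coefficients. With adaptation constants near 0.02, fitting all epochs jointly moves these quickly enough to chase noise, so an excellent fit can hide the driver. Separate fits make differing errors, which averaging suppresses, although peaks come later. Joint fitting would require downsampling or far smaller constants.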